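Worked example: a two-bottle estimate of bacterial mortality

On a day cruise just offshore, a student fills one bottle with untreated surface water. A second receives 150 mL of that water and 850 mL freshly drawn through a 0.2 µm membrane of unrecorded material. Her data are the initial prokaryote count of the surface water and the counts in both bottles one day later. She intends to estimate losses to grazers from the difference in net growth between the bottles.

Her 850 mL of filtrate brought cells too, mainly small ones with a different taxonomic makeup. About a tenth of coastal prokaryotes typically get through, though an unidentified membrane could pass 1-23%. She should therefore multiply the initial count by 0.15 + 0.85 × 0.1 = 0.235 to estimate the diluted bottle's starting abundance. Using 0.15 alone would add about 0.45 per day to its apparent growth and exaggerate grazing. She should repeat the calculation at both ends of that range and, next time, count the filtrate and both bottles before incubation.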